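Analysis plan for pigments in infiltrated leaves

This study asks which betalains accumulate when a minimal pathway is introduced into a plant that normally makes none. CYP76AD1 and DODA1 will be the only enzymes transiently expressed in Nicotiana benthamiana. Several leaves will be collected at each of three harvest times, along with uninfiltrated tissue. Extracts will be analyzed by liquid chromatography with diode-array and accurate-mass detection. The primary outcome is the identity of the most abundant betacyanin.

Identity will be decided by retention time against both gomphrenin I and betanin standards. A database match is insufficient because these isomers share m/z 551.15, a fragment at 389 and absorbance near 538 nm.

We expect gomphrenin I to predominate, probably through a host enzyme that glucosylates betanidin at position 6 rather than 5. Support for this expectation is limited, so we will test it directly.

Frozen leaf powder will be extracted on ice with 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. Separation will use C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Beetroot extract will locate isobetanin, and no assignments will be made until the standards resolve.

A peak will be named only if it coelutes with a standard and grows without splitting when that standard alone is added. Additional leaves coexpressing a 5-O-glucosyltransferase will serve as the betanin control. Peaks matching no reference will be reported as unassigned.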